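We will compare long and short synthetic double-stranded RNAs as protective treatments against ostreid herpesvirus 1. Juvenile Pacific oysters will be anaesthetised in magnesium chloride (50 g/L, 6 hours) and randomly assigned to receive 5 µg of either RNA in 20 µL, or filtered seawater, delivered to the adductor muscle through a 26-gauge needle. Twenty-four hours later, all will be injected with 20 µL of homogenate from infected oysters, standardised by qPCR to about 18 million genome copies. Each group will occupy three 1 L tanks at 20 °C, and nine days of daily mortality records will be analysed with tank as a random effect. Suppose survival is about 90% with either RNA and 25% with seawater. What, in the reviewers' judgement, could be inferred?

My first question is whether the procedure itself could be killing these oysters, since they undergo hours of anaesthesia, two injections and exposure to foreign tissue, with no virus-free challenge group. But the RNA groups go through all of that and 90% survive, which suggests a procedural toll of about 10% at most. To explain the 65-point gap, RNA would have to prevent otherwise massive handling mortality, which is implausible for a routinely tolerated anaesthetic and injection. A virus-free homogenate group and viral loads in dead animals would tighten the attribution, but are unlikely to change it.

I also wonder whether the matching survival means that length is irrelevant. Both treatments are near the ceiling at a single dose, so even a severalfold difference in potency could be hidden if 5 µg is ample for each.

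Provided the pattern holds across tanks, I would infer that both RNAs strongly protect against this challenge when given 24 hours beforehand, cutting nine-day mortality from about 75% to 10%, consistent with an induced innate antiviral response. Neither shows an advantage at this dose. Claims of equal potency would need a dose titration, and claims of lasting protection would need a later challenge.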